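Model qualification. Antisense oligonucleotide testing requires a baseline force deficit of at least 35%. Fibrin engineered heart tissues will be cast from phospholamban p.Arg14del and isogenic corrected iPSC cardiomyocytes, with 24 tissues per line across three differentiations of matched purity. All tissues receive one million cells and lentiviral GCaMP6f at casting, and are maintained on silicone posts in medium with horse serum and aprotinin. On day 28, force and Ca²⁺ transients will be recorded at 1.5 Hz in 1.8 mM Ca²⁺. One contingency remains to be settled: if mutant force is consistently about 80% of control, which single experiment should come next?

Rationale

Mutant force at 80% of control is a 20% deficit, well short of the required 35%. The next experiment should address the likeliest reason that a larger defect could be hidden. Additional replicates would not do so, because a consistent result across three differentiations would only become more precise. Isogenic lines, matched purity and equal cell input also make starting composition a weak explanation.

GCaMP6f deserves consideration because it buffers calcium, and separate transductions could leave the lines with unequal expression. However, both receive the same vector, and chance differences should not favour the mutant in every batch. The harder question is whether equal expression has equal consequences. If disturbed calcium cycling progressively damages mutant cells, a buffer present from casting could partly treat the disease. In corrected cells, the same buffer would merely compete with the myofilaments for calcium. Both effects would narrow the gap in every batch, and with the sensor in all tissues, no change in recording conditions could identify the cause.

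The next experiment should therefore treat GCaMP6f as an intervention. Each differentiation of both lines should be split between the sensor and a dose-matched empty vector, with force read by post deflection on day 28 as before. Masking is a credible risk of uncertain size. If the sensor-free deficit reaches 35%, oligonucleotide testing should proceed without the sensor.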